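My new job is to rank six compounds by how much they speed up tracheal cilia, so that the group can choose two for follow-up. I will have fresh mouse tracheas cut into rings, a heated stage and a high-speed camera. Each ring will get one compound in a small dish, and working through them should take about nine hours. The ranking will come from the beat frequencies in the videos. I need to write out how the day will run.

The ranking depends on what untreated rings do over nine hours. In warm saline they would stop within six, making late compounds look terrible. Medium with serum would keep them going, but adds expense and undefined ingredients. Fresh mouse trachea maintains frequency comparably for twelve hours in two salts and glucose, so that is my starting choice.

First, I will dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter, giving 150, 4.15 and 10 mM. Potassium keeps cells beating. Glucose prevents the slowing otherwise seen by six hours, probably by serving as fuel, though that is unproven.

Second, I will dissect in this bath, because cold saline costs about two fifths of the beating cells straight away. I will hold rings at 37.5 °C without added CO₂ and film at that temperature in about 100 µL. A small, still bath needs no added calcium, magnesium or buffer. The tissue may provide them itself, so I will avoid perfusion and heavy washing.

Third, every treated ring gets a vehicle-only partner from the same mouse, filmed at the same time. Frequency rises by about a third over six to twelve hours, as it also rises in complete medium, for reasons that remain unsettled. Against a morning baseline, an inert compound could win. I will divide each treated frequency by its partner's and average those ratios across mice.

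Fourth, the preliminary evidence for this bath does not cover drug responses. Before screening, I will split several tracheas between it and L-15 with 10% fetal bovine serum. Before and after a full session, I will measure frequency, beating cells, flow and the response to a known stimulant. For flow, I will track 1 µm beads for ten seconds at 30 frames per second. That will catch a large shortfall without explaining it.

If the simple bath is consistently worse, I will screen in complete medium. If both halves stay healthy and match, I will rank the compounds in salts and glucose.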